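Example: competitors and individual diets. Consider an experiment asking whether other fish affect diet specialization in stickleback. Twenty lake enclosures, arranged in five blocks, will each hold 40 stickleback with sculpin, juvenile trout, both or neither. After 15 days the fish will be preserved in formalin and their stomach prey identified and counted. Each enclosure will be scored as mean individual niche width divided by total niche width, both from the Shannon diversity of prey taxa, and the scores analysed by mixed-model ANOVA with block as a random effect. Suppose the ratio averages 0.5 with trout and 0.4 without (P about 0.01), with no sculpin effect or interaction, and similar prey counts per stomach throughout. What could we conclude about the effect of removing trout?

The ratio describes how much of the population's diet diversity is found within an average individual, so a lower value means greater specialization. If the apparent trout effect were wrong despite sound blocking and enclosure-level analysis, the likeliest hidden fault would lie in converting stomach contents into that score.

One candidate is that small prey samples underestimate individual Shannon diversity much more than pooled diversity, making fish look specialized. To create this result, the bias would have to differ between treatments by about a fifth of the ratio. The usual cause would be emptier stomachs in one treatment, but counts are similar throughout. A broader pooled diet can alter the bias even at equal counts, although a shift this large would probably require very sparse stomachs and a substantial change in diet. Sampling therefore affects the absolute ratios more plausibly than it explains their difference.

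Another candidate is the index itself. Shannon diversity gives appreciable weight to rare prey, and an overlap index could give a different effect size. However, the gap between total and mean individual Shannon diversity directly measures how much diets differ among fish, and overlap indices respond to the same differences in prey proportions. A reversal would require an unusual pattern, such as rare prey diverging while staple prey converge. Nothing given suggests that.

The supported conclusion is that removing trout increases individual diet specialization in these enclosures over 15 days. The among-individual share of total niche width rises from about 50% to 60%, with no detectable effect of sculpin or dependence on their presence. The ratio alone does not show whether the population's niche widened, individual niches narrowed, or both, so the two components should be reported separately. Because stomachs record recent meals, the finding concerns short-term differences in diet among fish.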